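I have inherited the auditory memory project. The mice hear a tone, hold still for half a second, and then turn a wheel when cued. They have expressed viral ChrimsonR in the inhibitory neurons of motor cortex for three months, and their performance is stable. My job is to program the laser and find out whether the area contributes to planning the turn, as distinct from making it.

First I must find the slowest train that fully silences this area. I will record in awake mice at 10 Hz (2 ms, 2 mW), compare 5, 20 and 40 Hz, and check both spiking between pulses and recovery time. Ten may be enough, because the circuit can remain quiet long after channels close and synaptic currents decay. Faster trains could suppress the turn itself, which I would misread as failed planning. That starting value has limited support, so my recordings decide. Another region would need its own calibration, starting at 20 Hz for the superior colliculus.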